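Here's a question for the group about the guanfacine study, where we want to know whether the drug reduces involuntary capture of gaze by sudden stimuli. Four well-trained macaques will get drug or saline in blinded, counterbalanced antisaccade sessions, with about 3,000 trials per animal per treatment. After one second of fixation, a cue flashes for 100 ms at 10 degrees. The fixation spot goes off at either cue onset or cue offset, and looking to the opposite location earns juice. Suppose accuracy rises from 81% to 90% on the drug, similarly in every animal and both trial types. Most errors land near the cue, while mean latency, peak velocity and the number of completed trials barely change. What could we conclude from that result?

Accuracy here records whether the first saccade goes to the empty location rather than to the cue. It improves if the cue pulls less, but also if the animal holds the rule better, tries harder or trades speed for care.

Some of those look unlikely. General slowing or sedation should show in latency or peak velocity, and a large change in motivation would probably alter velocity or completed trials. Blinding and counterbalancing cover practice and handling, and agreement across four animals argues against a fluke. Better memory for the location is also a weak explanation, since there is essentially no delay.

The harder question is what an error near the cue means. An animal whose gaze is captured looks there. But so does an animal that briefly loses the instruction to look away, because the cue is the only thing that has appeared. Guanfacine could plausibly steady that instruction through its prefrontal actions, halving errors without changing the pull of the flash.

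Your two trial types don't separate these possibilities. Both require the same reversal, and they differ by just 100 ms of fixation. Nor does mean latency settle it, because it is dominated by correct trials and can hide changes in the few errors.

Timing within those errors is more telling. Captured saccades should be very early and often promptly corrected, whereas lapses of the rule should more often have ordinary latencies and go uncorrected, although the two will overlap, and results differ between labs on how well timing separates them.

I would conclude, with good confidence, that guanfacine improves antisaccade performance without evident slowing, and that reduced involuntary capture remains unproven. Before making that claim, I would add one control, in which the animals make a simple saccade to a visible target while an irrelevant flash sometimes appears elsewhere. With no reversal to remember, fewer early saccades to that flash on the drug would be much more direct evidence of reduced capture.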